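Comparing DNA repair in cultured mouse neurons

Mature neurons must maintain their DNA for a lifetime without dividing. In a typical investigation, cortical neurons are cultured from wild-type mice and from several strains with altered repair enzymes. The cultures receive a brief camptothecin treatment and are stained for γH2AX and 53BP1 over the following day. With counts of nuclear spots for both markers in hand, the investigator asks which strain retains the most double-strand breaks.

Answering this requires a physical measurement in every strain, above all in those whose spots have vanished. The spots, or foci, report a signaling pathway that both markers share. They may disappear together from unrepaired DNA in one genotype yet persist in another, reversing the apparent order of severity.

First pilot a dose that gives clear, unsaturated tails in the neutral comet assay. Collect untreated neurons, then drug-treated and vehicle-treated neurons at washout and 24 hours later. Stain sister cultures at the same dose and times. Keep apoptotic-looking comets in a separate tally, because dying neurons fragment their DNA.

Calculate E(t) as the treated minus vehicle mean tail moment in each of at least three independent preparations. Order the strains by E(24), allowing ties, and give E(24)/E(0) as the fraction left. Tails that outlast foci point to undetected breaks, which premature chromosome condensation can check.

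Evidence for reversed rankings is narrow, so these paired measurements must establish whether foci are trustworthy in each strain. A negative comet cannot exclude damage below its detection limit.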